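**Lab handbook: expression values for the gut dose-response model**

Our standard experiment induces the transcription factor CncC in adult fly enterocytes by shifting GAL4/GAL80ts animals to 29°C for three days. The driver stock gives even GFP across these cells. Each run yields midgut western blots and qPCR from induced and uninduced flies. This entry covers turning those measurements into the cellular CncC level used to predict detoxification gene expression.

Most people first assign the blot's fold change, B, to every enterocyte. Yet GFP only maps driver activity, and CncC could build up in far fewer cells.

1. Immunostain CncC in both groups, matching the blot's age and temperature schedule, because the pattern may depend on conditions.
2. Locate enterocytes by their large DAPI-stained nuclei so that negative cells count too. Record unsaturated, background-subtracted intensities.
3. Plot the distribution. A shift of the whole population justifies using B. Otherwise, obtain each fly's responding fraction, f, using a threshold from uninduced guts.
4. Calculate the responders' level as R = 1 + (B − 1)/f, because they supply all the extra protein. For instance, B = 4 and f = 0.2 give 16.
5. Compare R with the images, because the formula assumes similar cells and unchanged nonresponders. Faint induction in those cells makes R too high, while unresponsive tissue in the lysate makes it too low.
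6. Vary the threshold and bootstrap biological replicates to gauge uncertainty.
7. Simulate responders and nonresponders separately before averaging, because target promoters can saturate.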